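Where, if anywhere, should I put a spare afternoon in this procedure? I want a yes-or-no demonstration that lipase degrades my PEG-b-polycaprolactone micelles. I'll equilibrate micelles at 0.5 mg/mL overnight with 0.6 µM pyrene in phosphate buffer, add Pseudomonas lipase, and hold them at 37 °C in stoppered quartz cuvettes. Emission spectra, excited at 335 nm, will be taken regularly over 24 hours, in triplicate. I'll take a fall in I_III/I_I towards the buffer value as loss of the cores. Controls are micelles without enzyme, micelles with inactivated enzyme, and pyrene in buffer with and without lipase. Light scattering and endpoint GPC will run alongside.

Overnight, most of the pyrene settles into the polycaprolactone cores, where its third emission band is relatively strong. At 0.6 µM it is spread thinly through the polymer, so excimers should be negligible. When lipase arrives and cuts the chains, the probe loses that shelter and moves towards water, lowering I_III/I_I as you expect.

Might it find another refuge on the way? It could bind the enzyme, but pyrene with lipase alone shows how that looks. It could also remain in surviving cores or hydrophobic oligomers, so the ratio may lag well behind hydrolysis. That would matter for a rate constant. For a yes-or-no answer, GPC can reveal cleavage even if the fluorescence moves only partway.

Over the next hours, pyrene sits warm and is repeatedly illuminated. Stoppers limit evaporation, and modest bleaching or adsorption mainly reduces both peaks together. Any drift in their ratio from those causes should also appear in the enzyme-free cuvettes, which likewise account for spontaneous hydrolysis.

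Meanwhile, the products accumulate. Complete hydrolysis at this loading would release at most about four millimolar acid, and less once the PEG fraction is allowed for. Ordinary phosphate buffer strengths should absorb much of that, and any appreciable acidification would itself require the degradation you want to demonstrate.

Could the ratio fall with the chains still intact? Protein might disturb the micelles or draw pyrene out, but the inactivated enzyme tests for that. Since denatured protein is an imperfect mimic, the independent measurements matter: scattering follows the particles, and GPC shows whether the polymer has become shorter. Simple rearrangement would not produce that shortening.

Each plausible misreading is thus already met by a control or a second measurement, and another preliminary experiment would be unlikely to change your conclusion. Keep the afternoon and run the procedure as written.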